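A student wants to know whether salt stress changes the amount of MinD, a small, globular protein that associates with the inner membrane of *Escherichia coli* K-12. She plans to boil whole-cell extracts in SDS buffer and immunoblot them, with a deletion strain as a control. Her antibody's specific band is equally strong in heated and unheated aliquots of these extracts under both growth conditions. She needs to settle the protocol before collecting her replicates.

**1. When should sample heating be suspected of hiding a protein like this?**

Suspect it when a membrane-associated protein gives a weak or missing band and the antibody's performance with and without boiling is unknown. Native *Helicobacter pylori* ComFC is small and globular and purifies without detergent, yet with one antibody it is visible only in unboiled extract. The reason has yet to be worked out. For an unfamiliar protein or antibody, the first blot should therefore carry boiled and unboiled portions of wild-type and deletion extracts.

**2. Which fact settles the matter for this student?**

Her specific band is just as strong after heating, with her own antibody and under both conditions she will study. That is the very comparison that would reveal a loss of signal, so MinD's resemblance to ComFC gives her no reason to change anything. Leaving out the heat would gain her no sensitivity. It would also give up two benefits, since boiling helps inactivate proteases and unfolds proteins so that they migrate more predictably.

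**3. How should she carry out the measurement?**

She should grow independent cultures with and without added salt and harvest them at comparable densities. She should lyse the cells cold, measure total protein, and adjust the extracts to the same concentration. Next she should add SDS sample buffer, boil every tube for five minutes, and load equal amounts, placing both conditions and the deletion control on one gel.

After transfer, she should stain for total protein, probe for MinD, and measure the band that the deletion strain lacks, using an exposure in the linear range. Dividing each band by its lane's total protein gives the values to compare across cultures. She should keep boiling for all her replicates.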